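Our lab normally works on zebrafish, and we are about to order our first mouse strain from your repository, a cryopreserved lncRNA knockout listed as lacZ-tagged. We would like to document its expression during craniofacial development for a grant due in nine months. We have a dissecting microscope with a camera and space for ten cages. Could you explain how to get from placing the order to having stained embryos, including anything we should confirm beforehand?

Nine months is feasible, provided you order now. Cryorecovery typically takes three to four months, so with shipping, quarantine and maturation, expect your first embryos around month six or seven.

Before ordering, ask us to confirm that the allele expresses lacZ as supplied, whether a selection cassette needs removing, and whether anyone has seen this exact allele stain, since images may come from another allele of the same gene. An extra Cre cross would cost about three months. Ask for the breakpoints too. Replacements starting in exon 1 often report well, but can knock out the gene yet fail to stain, possibly through lost regulatory or splicing elements. If yours is known to fail, choose a validated allele, perhaps one starting in exon 2, or use in situ hybridization. Also confirm the genetic background, genotyping protocol, transfer agreement and number of carriers guaranteed. At your end, start animal protocol approval immediately, send your veterinarian our health report, and check FaceBase expression data for your lncRNA.

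When the mice arrive, mate heterozygous males aged at least eight weeks to purchased wild-type females. CD-1 females give large litters, and half the embryos will be carriers, with the rest serving as controls. Allow three cages for males, five for females and two for maintaining the line on its original background. Check plugs each morning, counting noon that day as E0.5, and collect two litters each at E10.5, E12.5 and E14.5, spanning the facial prominences through palate formation. Keep yolk sacs for genotyping.

Fix embryos in separate wells in cold 0.2% glutaraldehyde for 15 to 45 minutes, depending on size. Wash three times in phosphate buffer at pH 7.5 with 2 mM magnesium chloride, 0.02% NP-40 and 0.01% deoxycholate. Stain in the same buffer with 1 mg/ml X-gal and 5 mM each of potassium ferricyanide and ferrocyanide, in the dark at 37°C, overnight or for up to 48 hours. Bisect E14.5 heads or remove the lower jaw first so that stain reaches the palate. Postfix in 4% paraformaldehyde and photograph on agarose under PBS with your existing microscope.

While waiting, practice on a neighboring lab's lacZ embryos, which also gives you a positive control. Since lncRNA reporters can be faint or silent, run HCR or RNAscope on wild-type embryos as a backup figure for the grant. Treat your first E12.5 litter as a pilot. If the RNA is present and the positive control stains but carriers are blank, suspect the allele and use the backup.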